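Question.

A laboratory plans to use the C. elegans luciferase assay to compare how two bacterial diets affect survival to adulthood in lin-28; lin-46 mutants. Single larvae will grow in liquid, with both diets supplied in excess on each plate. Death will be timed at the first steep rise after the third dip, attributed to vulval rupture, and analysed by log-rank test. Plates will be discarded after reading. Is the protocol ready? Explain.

Model answer. Food running out is the usual concern in a diet comparison, but both diets are in excess.

The weakness is that the outcome is never observed. A proxy stands in for it, and the specimens that could validate the proxy are thrown away. If something other than the intended outcome also triggers a proxy, a difference between groups may belong entirely to that other event, and no statistical test will reveal this.

Here the proxy is a surge of light. Rupture produces one, but these mutants can also surge during a defective fourth molt, and a large share may do so. Immediate deaths would be overcounted. If diet affected that molt, which is not known, the laboratory could wrongly credit one food with protecting the vulva.

The protocol is therefore not ready. A rise that appears instead of an expected dip can indicate unshed pharyngeal cuticle, although the reason for the extra light is unknown. It cannot simply be entered as rupture or as the moment of death. Such traces should be separated from those that rise after a completed final dip. A run should be stopped after the event, and animals from both diets recovered and matched to their traces, with normal-trace mutants for comparison. They must come from the wells, because this genotype looks normal on agar. Survival should be scored directly, with retained late-stage embryos counting against immediate death. Differential interference contrast microscopy should then distinguish tissue extruded through the vulva from old cuticle attached through the mouth plug.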